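A protein chemist naturally assumes that restoring an enzyme's metals changes nothing else. With SOD1, however, adding copper and zinc can also oxidize cysteines. The protein may then fail to aggregate, possibly through that oxidation, while bound metal gets the credit.

A crystallographer similarly trusts a kinase to phosphorylate only the chosen motif in a fusion protein. Yet the linker can occupy the motif's binding groove, probably after being phosphorylated too, and be mistaken for it. In each case, preparation supplies an unintended form that passes as the intended one.

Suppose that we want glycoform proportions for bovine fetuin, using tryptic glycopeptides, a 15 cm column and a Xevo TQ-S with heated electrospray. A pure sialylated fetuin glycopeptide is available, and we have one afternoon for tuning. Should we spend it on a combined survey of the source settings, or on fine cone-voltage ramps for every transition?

Here again, an active step is trusted to do just one thing to a susceptible molecule, so its by-products could be read as genuine.

| Case | Step | Extra change |
|---|---|---|
| SOD1 | Metal loading | Cysteine oxidation |
| Fusion | Kinase treatment | Probable linker phosphorylation |
| Fetuin | Ionization | Suspected sialic acid loss |

Fetuin would seem less sialylated and more heterogeneous than it is.

Choose the combined survey. For Lys-C antibody glycopeptides on this instrument, fragmentation follows desolvation temperature, gas flow and, less strongly, capillary voltage, and can persist beneath a flat cone ramp. Vary those three together from about 400 °C, 400 L/h and 3 kV. Using the standard, minimize D/(D + P) at adequate signal, where P is intact area and D is the area lacking one sialic acid. Because tryptic fetuin peptides may behave differently, screen cone voltage and offset against that fraction too.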